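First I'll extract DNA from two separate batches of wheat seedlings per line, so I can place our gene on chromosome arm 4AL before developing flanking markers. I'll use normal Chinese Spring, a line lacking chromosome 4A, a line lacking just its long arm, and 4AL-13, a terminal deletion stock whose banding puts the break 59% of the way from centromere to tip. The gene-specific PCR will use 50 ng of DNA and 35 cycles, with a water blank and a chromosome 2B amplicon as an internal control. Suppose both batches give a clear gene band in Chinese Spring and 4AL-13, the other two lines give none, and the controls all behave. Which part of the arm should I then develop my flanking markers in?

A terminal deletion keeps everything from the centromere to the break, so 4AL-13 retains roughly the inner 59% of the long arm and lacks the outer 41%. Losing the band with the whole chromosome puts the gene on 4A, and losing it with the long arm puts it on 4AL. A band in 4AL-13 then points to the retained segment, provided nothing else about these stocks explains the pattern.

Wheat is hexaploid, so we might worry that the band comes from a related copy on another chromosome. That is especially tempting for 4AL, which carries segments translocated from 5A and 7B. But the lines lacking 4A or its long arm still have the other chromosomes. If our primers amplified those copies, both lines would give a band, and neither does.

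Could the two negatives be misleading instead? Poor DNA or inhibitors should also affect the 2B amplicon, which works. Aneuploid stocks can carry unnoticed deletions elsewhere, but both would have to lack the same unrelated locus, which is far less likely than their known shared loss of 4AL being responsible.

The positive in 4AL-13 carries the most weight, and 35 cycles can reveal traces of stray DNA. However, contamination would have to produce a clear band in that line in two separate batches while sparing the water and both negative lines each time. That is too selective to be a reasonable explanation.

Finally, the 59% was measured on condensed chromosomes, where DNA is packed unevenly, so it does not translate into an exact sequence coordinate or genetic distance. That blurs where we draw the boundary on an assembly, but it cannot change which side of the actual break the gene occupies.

That reliance on banding raises another question, though. We began by taking the whole outer arm to be missing, but could a microscope establish that? A small distal piece rejoined after breakage might be invisible. It would be inherited by both batches and give a genuine band with perfect controls, and we have no second deletion line to contradict it.

Nothing in the set-up says whether this has happened. A small amount of experimental evidence indicates that 4AL-13 can carry a concealed piece from near the tip, making a minority of its markers look proximal when they are not. We can check our gene cheaply, because anything truly inside the break must also survive in lines that have lost less of the arm.

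We should therefore hold off on flanking markers and run the PCR on two or more lines broken farther out, including one just past 59%. Bands in all of them would justify the proximal region with reasonable confidence, while a repeatable absence would send us distal to that line's break. Until then, only the arm is secure.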